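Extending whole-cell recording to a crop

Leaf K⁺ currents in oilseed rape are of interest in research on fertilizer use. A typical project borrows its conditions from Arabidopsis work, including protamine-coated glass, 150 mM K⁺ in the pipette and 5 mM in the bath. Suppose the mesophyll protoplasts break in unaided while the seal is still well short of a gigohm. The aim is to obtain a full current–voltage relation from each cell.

Arabidopsis protoplasts that break in this early often develop a runaway inward current and perish under conventional negative holding. A sensible starting point is therefore to approach the cell at a command of 0 mV and remain there, despite the open K⁺ channels, until the current drops to a constant level. Allow about ten minutes, and separate test pulses with 20–30 seconds at that same voltage. The evidence is informal and may not transfer to rape, so check drift and survival in a few cells at both zero and your usual hold.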